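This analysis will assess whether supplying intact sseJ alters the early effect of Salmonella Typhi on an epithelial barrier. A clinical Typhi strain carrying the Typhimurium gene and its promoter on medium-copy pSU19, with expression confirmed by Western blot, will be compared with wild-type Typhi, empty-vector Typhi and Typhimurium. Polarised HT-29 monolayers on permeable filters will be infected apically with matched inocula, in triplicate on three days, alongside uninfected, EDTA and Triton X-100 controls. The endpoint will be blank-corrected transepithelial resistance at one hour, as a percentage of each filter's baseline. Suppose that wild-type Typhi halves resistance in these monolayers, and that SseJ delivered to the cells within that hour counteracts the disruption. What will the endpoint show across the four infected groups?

My first thought is timing. SseJ is normally secreted through the SPI-2 system after bacteria enter cells, so one hour is early, and a Western blot shows production without showing delivery. If none arrived, the complemented strain would behave like its parent. But I am taking delivery and protection within that hour as the premise, and resistance should register that protection directly.

Next I consider dosage. A medium-copy plasmid could make more SseJ than a single chromosomal gene, even with the native promoter. To reverse the prediction, the excess would have to damage the monolayer enough to cancel its protective action. Nothing here suggests that, and delivery is still limited by the secretion apparatus. Dosage could affect the size of the rescue, so I would not assume a single copy gives the same amount. Simple plasmid burden might weaken the bacteria, but the empty vector largely covers that, and the effect should be small over an hour.

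I therefore expect wild-type and empty-vector Typhi both to fall to about 50% of baseline, with sseJ-carrying Typhi clearly higher, somewhere between that and the uninfected filters. Typhimurium, which has its own intact sseJ, should also retain more resistance and will probably resemble the complemented strain, although its other effectors mean they need not match. The decisive comparison is sseJ against empty vector, and it should show that supplying the gene lessens early barrier disruption.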